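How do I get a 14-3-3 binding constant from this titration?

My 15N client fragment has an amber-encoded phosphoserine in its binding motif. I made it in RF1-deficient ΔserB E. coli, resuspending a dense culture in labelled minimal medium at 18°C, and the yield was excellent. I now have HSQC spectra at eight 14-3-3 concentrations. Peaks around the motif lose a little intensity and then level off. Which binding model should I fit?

Before fitting, measure phosphorylation on a Phos-tag gel as shifted/(shifted + unshifted) intensity. Without RF1, your protocol lets near-cognate tRNAs substitute ordinary residues in up to 90% of molecules while yield stays high. Your plateau may simply reflect the few that can bind.

If so, remake the sample. Inoculate complete labelled medium directly at 1:100, leave the cells unconcentrated, induce at OD600 0.6–0.8 and express at 37°C, approaching 25°C only if the protein is insoluble. Aim for about 80–90% phosphorylation, confirm it for your site, and repeat the titration using the measured phosphoprotein concentration.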